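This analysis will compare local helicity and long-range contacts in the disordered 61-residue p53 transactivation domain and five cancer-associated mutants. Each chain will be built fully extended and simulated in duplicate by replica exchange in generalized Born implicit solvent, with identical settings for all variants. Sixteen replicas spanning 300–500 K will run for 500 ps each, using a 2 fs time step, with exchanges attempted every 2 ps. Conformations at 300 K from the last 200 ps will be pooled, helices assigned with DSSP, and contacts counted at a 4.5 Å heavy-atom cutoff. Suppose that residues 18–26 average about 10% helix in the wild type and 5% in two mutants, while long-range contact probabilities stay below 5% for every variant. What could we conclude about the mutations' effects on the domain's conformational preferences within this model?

The interpretation depends on whether the chains have had time to lose their extended starting structure. Each replica gets only 300 ps before analysis begins, and the duplicates together supply just 400 ps at 300 K per variant. Implicit solvent accelerates rearrangement, but helix formation still typically takes nanoseconds or longer, and repeatedly making and breaking distant contacts in a 61-residue chain takes roughly tens of nanoseconds or more. Replica exchange cannot close that gap here. With only 250 exchange attempts across sixteen temperatures, a replica would make roughly one round trip at best, with little time spent hot.

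The resulting error is likely to be as large as the signal. An extended chain begins with no helix and no long-range contacts, so low values for both are just what incomplete relaxation would produce. Across residues 18–26, the difference between 10% and 5% is less than half a helical residue per frame. A single four-residue turn lasting about 45 ps in one run would account for all of it. Identical settings do not cancel this problem, because the comparison depends on which chain happens to nucleate a turn first. Duplicates could also agree simply because they share a starting structure.

These results would therefore establish nothing about the mutations' equilibrium effects, even within this model. They would show neither that two mutants halve helicity nor that long-range contacts are rare or unchanged, and would most likely describe early relaxation from the extended state. The runs should be lengthened to roughly 100 ns or more per replica and started from both extended and varied compact or partly helical conformations. Variants become comparable once replicas make repeated temperature round trips, the helix forms and melts many times, and helicity, radius of gyration and contact maps converge across starting states, with helicity agreeing to well within five percentage points.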